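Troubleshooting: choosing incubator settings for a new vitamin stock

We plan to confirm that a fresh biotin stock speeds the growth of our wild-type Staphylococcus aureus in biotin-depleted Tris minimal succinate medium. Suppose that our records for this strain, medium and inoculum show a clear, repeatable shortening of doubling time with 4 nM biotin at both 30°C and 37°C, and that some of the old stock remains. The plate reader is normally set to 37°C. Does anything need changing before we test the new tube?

Leave the reader at 37°C.

Temperature becomes a problem when someone sees no response at the optimum and decides that the bacterium gains nothing from biotin. In this depleted medium, wild-type JE2 gets no detectable increase in growth rate from 4 nM biotin at 37°C, although its doubling time falls by about a third at 30°C. Results differ between labs, so each lab should compare supplemented and unsupplemented cultures at both temperatures.

Your records already supply that check. They show a clear benefit at 37°C in the very system you will use, so that temperature can distinguish a working stock from a failed one, whatever causes the benefit.

1. Prepare the medium as you did for those records. A working way to deplete it is to stir the autoclaved medium with 0.01% (v/v) streptavidin agarose at 4°C for at least 18 hours.
2. Remove the beads with a sterile 0.2 µm filter before adding supplements, so that they cannot capture the biotin under test.
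3. Make three portions, one with no biotin, one with 4 nM from the old stock and one with 4 nM from the new stock.
4. Wash an overnight culture once and inoculate all three portions at your established density, such as OD600 0.0001.
5. Dispense triplicate 500 µL cultures into a 48-well plate. If you have a ΔbioA mutant, include it, as it should grow only when supplemented.
6. Shake at 37°C and read every 15 minutes for up to 40 hours.
7. Fit the natural logarithm of blank-corrected OD600 against time during exponential growth. Divide ln 2 by the slope to obtain each doubling time.

Accept the new stock if it shortens doubling time at 37°C about as much as the old stock does.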